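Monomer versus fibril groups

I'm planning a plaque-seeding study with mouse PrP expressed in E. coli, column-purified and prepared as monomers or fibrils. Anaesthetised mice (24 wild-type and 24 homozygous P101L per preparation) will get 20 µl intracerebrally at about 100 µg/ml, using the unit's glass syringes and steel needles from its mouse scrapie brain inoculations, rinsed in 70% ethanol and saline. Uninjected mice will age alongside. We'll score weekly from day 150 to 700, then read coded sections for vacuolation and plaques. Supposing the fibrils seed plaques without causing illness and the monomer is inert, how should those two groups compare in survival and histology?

Consider what your protein meets on its way into the mouse. It leaves the column free of mammalian prions, then sits for seconds to minutes in a syringe and needle previously used for scrapie brain. Prions cling to steel and glass. Saline does not reliably remove them, and 70% ethanol does not inactivate them and can fix residue in place. Either preparation can pick up that residue, and the needle itself then touches brain, where even brief contact can transmit infection.

Could the carry-over be too small to matter? Scrapie brain is so infectious that an invisible trace can suffice by this route. The agent is already mouse-adapted, and both genotypes supply PrP in which it can replicate, although their incubation times may differ. A low dose delays illness, but 700 days leaves ample time. Your uninjected mice never meet the needle, so their good health would falsely implicate the recombinant protein.

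With clean instruments, your assumptions predict equal, normal survival and no prion-type vacuolation, with seeded plaques only in fibril recipients, most likely the P101L mice. As planned, however, I would expect scrapie in some or many animals in both injected groups, with shortened survival, vacuolation and PrP deposits, possibly including plaques. The proportion and timing would depend on the residue, strain, syringe and injection order, so even a difference between monomer and fibril groups could be an artefact.

Use new syringes and needles that have never been used for prion work, and prepare the inocula with clean equipment away from scrapie material. Add buffer-injected mice of both genotypes, handled identically. With those changes, you can expect matching survival and attribute fibril-specific plaques to seeding.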